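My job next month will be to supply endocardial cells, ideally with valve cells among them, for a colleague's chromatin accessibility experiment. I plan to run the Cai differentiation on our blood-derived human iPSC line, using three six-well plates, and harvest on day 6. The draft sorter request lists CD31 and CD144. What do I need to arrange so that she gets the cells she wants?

I should change that request. With this protocol, the CD31+ CD144+ pool expresses CLDN5 as well as LEPR. In human fetal heart, CLDN5 RNA is strong in vessels and essentially absent from endocardium, while LEPR is enriched in endocardium, valves included. The pool probably mixes two cell types, though one immature population with graded expression is also possible. Either way, her bulk measurement would average across it.

NPR3 is tempting, but its RNA is undetected in valve endothelium in human fetal and perinatal mouse hearts. I could be selecting against cells she wants.

Here is my pilot.

1. I'll dissociate the cells and stain them unfixed with CD144-FITC at 1:25 (BioLegend 376510), LEPR-PE at 1:25 (R&D Systems FAB867P) and CLDN5-APC at 1:100 (AntibodySystem FHA14113). I can drop CD31, since every CD144+ cell in this protocol carries it.
2. I'll stain unfixed vascular cells known to express CLDN5. Otherwise a failed stain could pass for a negative population.
3. I'll gate live CD144+ cells and place the LEPR and CLDN5 boundaries using fluorescence-minus-one tubes.
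4. I'll collect LEPR+ CLDN5− cells as my candidates, along with CLDN5+ cells and some total CD144+ cells. Both fractions survive replating.
5. I'll run qPCR on all three for LEPR and CLDN5, which only checks the sort itself. Evidence of identity must come from other genes: ADGRG6, ART4 and TMEM108 for endocardium, and PDGFB, A2M and PREX2 for vessels.
6. I'll confirm valve gene expression before telling her that valve cells are present.

Enrichment by this gate is unproven, as is its transfer to our line, so one plate goes to the pilot first. If the independent genes separate in the expected directions and the candidates improve on the pool, I'll scale up and hand them over as endocardial-enriched.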